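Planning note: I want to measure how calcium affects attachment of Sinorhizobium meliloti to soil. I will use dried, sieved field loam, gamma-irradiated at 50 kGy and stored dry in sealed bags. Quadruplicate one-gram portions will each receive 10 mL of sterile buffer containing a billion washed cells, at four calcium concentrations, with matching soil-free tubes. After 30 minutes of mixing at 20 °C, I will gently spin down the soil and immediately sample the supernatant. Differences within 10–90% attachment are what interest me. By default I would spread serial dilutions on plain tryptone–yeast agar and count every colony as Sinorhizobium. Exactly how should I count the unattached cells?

The count is valid if essentially every colony comes from the inoculum and losses from the supernatant reflect association with soil. Start with the expected signal. A billion cells in 10 mL gives 10⁸ per mL, so 10–90% attachment leaves between 9 × 10⁷ and 10⁷ per mL.

Tryptone–yeast agar is nonselective, which makes surviving soil organisms the first concern. To add even 1% to the lowest expected count, the gram of soil would have to release a million culturable cells. A dose of 50 kGy ordinarily leaves few or none, dry sealed storage prevents regrowth, and 30 minutes in buffer is too short for survivors to multiply appreciably. Antibiotic selection or colony identification would therefore add nothing useful.

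Irradiated soil does release nutrients, but Sinorhizobium takes hours to double at 20 °C, so growth of washed cells during mixing should be small against the range of interest. Calcium might clump cells or alter their recovery, and the spin might sediment some free cells. The matching soil-free tubes account for these effects at each calcium concentration, and a gentle spin pellets soil grains far faster than single bacteria.

Counting precision comes last. Spreading 100 µL of a 10⁻⁴ dilution gives about 100 colonies at 90% attachment, while the same volume at 10⁻⁵ gives about 90 at 10% attachment. Such counts carry roughly 10% sampling error per plate, or about 5% across four replicates, enough to resolve substantial differences within that range.

The risk of miscounting soil organisms as Sinorhizobium is negligible, so the default method can go ahead. Dilute each supernatant tenfold in series, spread 100 µL of the 10⁻⁴ and 10⁻⁵ dilutions on plain tryptone–yeast agar, incubate at 28–30 °C for about three days, and count every colony on the countable plates. The attached fraction is one minus the ratio of the soil supernatant titre to the soil-free titre at the same calcium concentration.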